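Read hastily, a gel-only assay says that dense gel is useless for bringing blood vessel cells to brain organoids, because few networks form in it. Around a real organoid, however, that gel withstands shaking and slowly breaks down, leaving the cells to connect on the tissue surface.

A screen of fungal genes can mislead in the same way. Paired with just a plant immune receptor, a gene that blocks recognition appears to do nothing. Supply the trigger that makes the receptor kill cells, and the gene reduces that death. Each candidate is undervalued because the test never gives it its job.

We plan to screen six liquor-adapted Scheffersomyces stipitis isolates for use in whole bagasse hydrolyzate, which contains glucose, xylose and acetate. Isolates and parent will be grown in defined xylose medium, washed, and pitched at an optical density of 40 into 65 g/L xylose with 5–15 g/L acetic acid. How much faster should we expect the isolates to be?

This screen also excuses its candidates from part of their job, so any excellence at that part will be missed. The isolate corresponds to the gel or suppressor, and the glucose-to-xylose transition to the absent organoid or trigger. If adaptation improved that transition, the isolates may merely match the parent, or trail it, and be wrongly rejected.

Changing the preculture sugar can reverse this, with such isolates running two to three times as fast as the parent after glucose growth. Evidence is thin and the mechanism unproven. Other lines excel only after xylose growth, which the analogies wouldn't predict, so keep both conditions.

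1. Prepare matched precultures on 50 g/L glucose and 50 g/L xylose.
2. Collect cells before sugar exhaustion, which can relieve repression.
3. Run both across the acid series, adding an acid-free control.
4. Calculate specific uptake from the moment of pitching.
5. Compare with the parent within each preculture, and confirm the glucose-grown leaders in hydrolyzate.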